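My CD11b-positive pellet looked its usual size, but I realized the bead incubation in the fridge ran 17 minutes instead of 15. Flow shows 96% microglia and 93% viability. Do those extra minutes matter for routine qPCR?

No, two extra minutes in the fridge won't matter for routine qPCR. Much longer or warmer incubations can increase nonspecific bead binding, but 96% purity, 93% viability and a normal pellet show that the separation worked well. Note the time in your records and carry on with extraction as usual.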